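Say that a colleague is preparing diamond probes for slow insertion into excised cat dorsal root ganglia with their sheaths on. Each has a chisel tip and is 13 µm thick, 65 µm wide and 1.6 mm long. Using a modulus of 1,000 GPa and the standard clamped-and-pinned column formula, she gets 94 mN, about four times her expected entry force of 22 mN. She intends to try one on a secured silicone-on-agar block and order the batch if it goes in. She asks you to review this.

Her arithmetic is correct, but she should thicken the probes before ordering. Shanks of about these dimensions often bow or break on the intact ganglion sheath despite a fourfold pinned-tip margin. Her trial on the block would not settle the matter, since thin shanks can pierce a secured phantom and still fail in ganglia.

The most important change is the end condition. In P = π²EI/(KL)², P is the buckling load, E is the modulus, L is the unsupported length, and I = wt³/12 for width w and thickness t. She has used K = 0.7. She should design with K = 2, the worst case, in which nothing holds the tip sideways. Her probe then carries only about 11 mN, half the expected entry force. Restoring its original rating would take about eight times the bending stiffness, which means doubling the thickness.

She should then set the free-tip load to at least about three times the entry force. For 22 mN, the target is 66 mN, and t = [48PL²/(π²Ew)]^(1/3) rounds up to 24 µm.

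The force itself should come from ganglia pierced with a shank too stiff to buckle. Her estimate lies within the usual 10–30 mN for shanks of this width and 15–50 µm thick, but thicker ones need more force. Allowing for 30 mN brings the design to 26 µm. A ribbed diamond T-section is the alternative if the rectangle takes up too much room.

If she wants to argue for something thinner, she needs force traces and video from about ten insertions into fresh ganglia at realistic angles. A probe that bends far below its pinned rating should be redesigned with K = 2. One that bends near the rating should be resized after she remeasures the force with a stiffer shank. One that always enters should be confirmed in tissue from other cats.

The recommendation is to change the order to 26 µm, which covers measured entry forces up to 30 mN.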